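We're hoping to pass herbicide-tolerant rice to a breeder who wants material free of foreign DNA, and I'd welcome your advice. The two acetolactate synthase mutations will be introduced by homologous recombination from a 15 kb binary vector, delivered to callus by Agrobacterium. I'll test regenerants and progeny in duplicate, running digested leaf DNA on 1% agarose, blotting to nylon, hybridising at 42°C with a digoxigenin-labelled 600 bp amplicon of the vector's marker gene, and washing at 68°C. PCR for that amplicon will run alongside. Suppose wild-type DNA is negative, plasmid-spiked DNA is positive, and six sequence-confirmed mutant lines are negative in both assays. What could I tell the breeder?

Let's imagine that the breeder later sequences one of our six lines and finds vector DNA, although all our controls behaved. Working backwards, where could it have slipped through?

We might first suspect poor sensitivity. If our plasmid spike was at about one copy per genome, however, the blot should see a single marker insertion, and PCR backs it up. That is an unlikely explanation.

So let's draw the vector as a 15 kb line and shade what we tested. The probe covers 600 bp, or 4%, and the PCR examines that very same stretch. Our two assays share one blind spot covering the other 96%. The spike cannot reveal this, because intact plasmid always contains the marker. Even several kilobases of integrated vector would be invisible if they lacked that stretch.

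How likely is such a piece? Agrobacterium commonly delivers truncated T-DNAs and backbone from beyond the borders, and fragments can land at separate loci. When we choose marker-negative progeny, we remove the insertions we can see and may keep unlinked ones we cannot. Sequencing the ALS mutations confirms the edits but says nothing about other sites. Any one line may well be clean, but these events are too ordinary for us to vouch for all six.

We can tell the breeder that the lines carry both mutations and have no detectable copy of the tested marker region. We cannot yet call them free of foreign DNA. For that, we should sequence each candidate's genome at roughly 30-fold coverage or more, alongside the parent, and search for vector and Agrobacterium sequences and their junctions with rice DNA. We should also check the structure of the whole ALS locus, since extra donor copies would look like rice. Probes tiled across the vector make a useful prescreen, although they can still miss very short pieces.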